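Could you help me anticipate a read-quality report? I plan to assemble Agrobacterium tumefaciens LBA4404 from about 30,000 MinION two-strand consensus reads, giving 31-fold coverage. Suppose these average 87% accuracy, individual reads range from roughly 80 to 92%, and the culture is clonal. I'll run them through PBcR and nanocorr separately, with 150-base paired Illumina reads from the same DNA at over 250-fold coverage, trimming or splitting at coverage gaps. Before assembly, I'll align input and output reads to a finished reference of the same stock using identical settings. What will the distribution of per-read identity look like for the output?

Let's sketch the input as a broad hump centred on 87%, then ask what moves each read. Both programs align accurate Illumina reads to it and build a consensus. At 80 to 92% identity, most stretches can recruit short reads, and 250-fold coverage gives ample support. Because the DNA is clonal and the reference is from the same stock, true sequence differences should contribute almost nothing.

Could correction make some reads worse? We might recruit reads from the wrong repeat copy or miscall a homopolymer. But to lose ground, we would have to introduce more errors than we remove, starting from 8 to 20 per hundred bases. Repeat copies similar enough to be confused usually differ by much less, and generally occupy only part of a long read. Local miscorrections will occur, but reads that end up worse overall should be rare.

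We should also remember that trimming and splitting remove poorly supported stretches, so some improvement comes from discarding sequence. That affects length and yield, but is unlikely to explain much of such a large identity gain.

We should therefore see both outputs shift sharply upward and narrow into a peak near 100%, with medians of roughly 99% or better and a thin tail towards lower identity from incompletely corrected reads. Overlap with the input should be minimal. Nanocorr may retain a somewhat longer tail, while PBcR may fragment reads more, so we should report retained bases and read lengths alongside identity.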